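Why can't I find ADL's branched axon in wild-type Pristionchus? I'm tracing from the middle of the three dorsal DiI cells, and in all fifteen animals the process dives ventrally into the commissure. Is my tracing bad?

Your tracing is probably fine, but you're most likely starting from ASK, whose axon normally dives into the commissure. From front to back, the dorsal DiI trio is ASK, ADL, ASI in C. elegans, but most likely ADF, ASK, ADL in P. pacificus. The putative ADF fills and ASI doesn't, so the row looks the same while the names shift by one.

Trace from the posterior cell instead. ADL's axon should bypass the commissure, enter the nerve ring laterally and branch dorsally and ventrally, as it does in C. elegans. The quickest check is DiO, which in P. pacificus adults fills only ADL and the more ventral ASJ, so it should mark that posterior cell. Don't rely on ADL's double cilium from C. elegans, since here ADL has one and the trio's anterior cell has two.

If you still can't find the branch, you may be crossing onto a brighter neighbor's process. To exclude that, take confocal stacks of two or three well-filled young adults lying on their sides, using steps of about 0.3 microns. Follow all three dorsal cells on the near side slice by slice, because projections merge adjacent processes.

I'd record the route as you see it and call your middle cell the putative ASK homolog, since position and dye filling alone don't prove homology. A cell-specific reporter is only worth making if your conclusions depend on branching inside the nerve ring, where DiI can't separate bundled axons.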